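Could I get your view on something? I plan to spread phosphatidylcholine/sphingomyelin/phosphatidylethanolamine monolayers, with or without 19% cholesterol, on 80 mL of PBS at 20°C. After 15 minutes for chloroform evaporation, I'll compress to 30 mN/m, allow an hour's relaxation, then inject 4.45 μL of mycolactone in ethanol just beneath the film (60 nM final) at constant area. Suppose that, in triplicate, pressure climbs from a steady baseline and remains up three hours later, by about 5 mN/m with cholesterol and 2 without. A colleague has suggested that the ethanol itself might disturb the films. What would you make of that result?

I'll start with how much ethanol there is. Putting 4.45 μL into 80 mL gives about 0.006% by volume, or 1 mM. That should shift surface tension by roughly hundredths of a mN/m, whereas several mN/m would take something near the percent range. The concentrated plume could briefly disturb the film, and I wouldn't assume that this cancels between films of different composition. But ethanol disperses into the buffer, so it has no plausible way to hold the pressure up for three hours. If it stripped away any lipid, the pressure would fall.

What else differs between the films? Cholesterol usually stiffens them, and at constant area the pressure rise is roughly the compression modulus multiplied by the fraction of area taken up by inserted molecules. Equal insertion could therefore give a larger signal with cholesterol. To explain the whole difference, though, the film would have to be 2.5 times stiffer. For a largely fluid mixture with 19% cholesterol, my rough expectation is an increase of tens of percent, which would account for only part of it. The slopes of your compression isotherms near 30 mN/m will give you the actual factor.

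I would read the result as mycolactone inserting into both films at membrane-like packing, with cholesterol favouring the interaction. I wouldn't translate it into 2.5 times as much bound mycolactone. Injecting 4.45 μL of ethanol alone beneath each film would answer your colleague, and I expect at most a brief blip followed by a return to baseline.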